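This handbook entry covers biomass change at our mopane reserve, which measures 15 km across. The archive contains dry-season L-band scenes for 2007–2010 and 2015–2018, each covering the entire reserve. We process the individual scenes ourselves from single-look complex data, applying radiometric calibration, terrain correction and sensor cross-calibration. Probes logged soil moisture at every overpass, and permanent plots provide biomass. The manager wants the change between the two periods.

Moisture regression is the standard treatment, though it can leave stripes in provider-adjusted mosaics, where outlying path combinations need downweighting instead. Our scenes are individually processed and each covers the reserve, so there are no joins or hidden adjustments. Proceed normally.

1. Regress backscatter on probe moisture at stable plots, allowing for biomass, because wet ground brightens the signal.
2. Correct every scene to a common moisture level, so that dates are comparable.
3. Average each period, convert to biomass and subtract to obtain change.
4. Check withheld stable plots, since apparent change there reveals remaining bias.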